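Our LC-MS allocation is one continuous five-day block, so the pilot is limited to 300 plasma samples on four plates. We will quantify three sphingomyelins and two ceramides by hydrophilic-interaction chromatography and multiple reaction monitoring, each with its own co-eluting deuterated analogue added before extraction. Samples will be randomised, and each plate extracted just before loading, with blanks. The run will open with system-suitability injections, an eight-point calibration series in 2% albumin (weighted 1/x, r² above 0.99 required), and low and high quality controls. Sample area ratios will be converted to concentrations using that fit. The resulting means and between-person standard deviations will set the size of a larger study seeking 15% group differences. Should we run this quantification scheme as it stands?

Your co-eluting deuterated standards should correct extraction losses and ion suppression, which also makes albumin a reasonable surrogate matrix. Extracting each plate just before loading limits storage effects, and the blanks cover carryover.

The five-day run needs more thought. A general loss of sensitivity cancels in the area ratio, but changes in background, detector saturation or the internal-standard solution between plates need not. Randomisation turns such shifts into apparent between-person variance. Small ones hardly matter, since 5% analytical variation raises a true 20% spread only to 20.6%. However, 15% raises it to 25% and inflates your study by over half. I would expect the smaller figure, but opening controls alone won't measure it.

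Then there is selectivity. Hydrophilic-interaction chromatography separates mainly by headgroup, so species within a class elute close together. A lipid with one more double bond is two mass units lighter than your target, and its M+2 isotopologue can pass through the same transition. For sphingomyelins monitored through m/z 184, that contribution is roughly 7 to 11% of the neighbour's main signal. If you target SM 42:1, for example, and SM 42:2 is twice as abundant, the result could be about 20% high. Neither the internal standard nor an excellent r² would reveal this. Whether it applies depends on your species and their separation, but it could distort both the means and the spreads, and you cannot correct it afterwards without having recorded the neighbour.

I would run the scheme with two additions. Acquire the transition for each target's two-units-lighter neighbour, subtracting its calculated isotope contribution wherever they co-elute. Also extract pooled plasma on every plate and inject it about every fifteen samples, so you can separate analytical from biological variance before sizing the larger study.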